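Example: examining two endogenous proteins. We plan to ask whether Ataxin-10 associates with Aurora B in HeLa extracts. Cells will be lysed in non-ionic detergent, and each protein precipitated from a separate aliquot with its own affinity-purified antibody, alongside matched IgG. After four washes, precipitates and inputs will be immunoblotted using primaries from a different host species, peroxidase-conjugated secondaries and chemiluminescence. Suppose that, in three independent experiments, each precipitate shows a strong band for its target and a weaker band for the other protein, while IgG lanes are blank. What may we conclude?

Our film responds to peroxidase wherever the secondary binds, so let's ask what could make a partner band without any association. The precipitating antibody is one candidate, since its heavy chain, near 50 kDa, runs close to Ataxin-10 and not far above Aurora B. But we blot with primaries from another species, and any residual secondary cross-reaction should also appear in the matched IgG lanes. Those are blank, which also argues against proteins simply sticking to beads.

Could each precipitating antibody capture the other protein directly? IgG wouldn't reveal that, but we would need two separate affinity-purified antibodies each to cross-react with precisely the other, unrelated protein. That is unlikely. Without association, we would expect strong target bands and empty partner positions. Instead we recover the partner in both directions, three times, and its weaker signal is just what we'd expect if only part of each pool is engaged.

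We may conclude that endogenous Ataxin-10 and Aurora B associate in HeLa extracts. Whether they touch directly or through other components, and where or when they meet in intact cells, are separate questions.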